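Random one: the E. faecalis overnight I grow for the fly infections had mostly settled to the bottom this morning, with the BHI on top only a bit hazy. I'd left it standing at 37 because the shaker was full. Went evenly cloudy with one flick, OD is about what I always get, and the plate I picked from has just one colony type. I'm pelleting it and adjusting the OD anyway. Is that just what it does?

Yes, that's normal. E. faecalis is nonmotile and grows as pairs and short chains, so it sinks in a standing culture. It also grows happily without aeration, and many labs grow it static routinely. With even resuspension, your usual OD and a clean plate, go ahead and use it.

Vortex well before reading the OD and again after resuspending the pellet, then flick the tube every few flies so that settling doesn't shift the dose. Note that this batch was static, and stick to one method within an experiment, since aeration can change the cells' physiology. If you'll be pooling with shaken runs, plate a dilution of the inoculum to confirm that the CFU match.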